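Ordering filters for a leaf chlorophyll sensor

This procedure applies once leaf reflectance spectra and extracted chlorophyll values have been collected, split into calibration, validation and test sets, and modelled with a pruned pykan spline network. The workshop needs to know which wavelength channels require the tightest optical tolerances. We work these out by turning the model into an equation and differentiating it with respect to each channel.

1. Establish the equation before differentiating it. Identically seeded conversions can differ greatly, so a single extraction could misdirect the order.

2. Run all calibration leaves through the network just before conversion, because pykan uses cached activations. Afterwards, jointly refit constants for about 200 steps without sparsity.

3. Try about ten seeds. Replicate three or more about six times, including the worst and the final candidate, within and between processes. Matching networks isolate the variation due to conversion. File every equation immediately, because it may not recur.

4. Record validation accuracy, term count and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e denotes equation predictions and n network predictions. This exposes poor copies. Count scores below roughly 0.5 as failures, remembering that this provisional screen misses smaller losses.

5. Also train with Gaussian radial edges, which provide a differentiable formula without conversion.

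6. Select before testing, and document coefficients, failures and spread within and between seeds.

7. Compare derivatives among acceptable equations before ordering, since similar predictions do not guarantee similar sensitivities.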